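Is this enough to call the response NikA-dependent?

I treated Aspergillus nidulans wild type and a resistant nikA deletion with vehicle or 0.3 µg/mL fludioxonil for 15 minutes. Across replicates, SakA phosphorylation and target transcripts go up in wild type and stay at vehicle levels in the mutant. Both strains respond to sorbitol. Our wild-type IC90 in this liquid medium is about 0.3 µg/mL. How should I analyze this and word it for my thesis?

Most people would compare drug with vehicle in each strain and conclude that the lost response needs NikA. For your experiment, that is right.

The comparison becomes misleading when the drug is given far above its growth-inhibiting level. At something like a hundred times the IC90, fludioxonil can partly activate the pathway without the sensor, making the sensor seem less important than it is. Your dose divided by your IC90 is 1, and it clearly activates wild type. You are already working where dependence should be judged, so this claim needs no extra doses.

Go ahead with the normal analysis. Normalize phosphorylated SakA to total SakA and transcripts to stable reference genes. Calculate the log fold change over vehicle for each biological replicate, then test whether it differs between strains. Plot everything relative to untreated wild type too, so that readers can see the baselines. Include the sorbitol control, which shows that the mutant's pathway works.

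You can write, "At approximately the wild-type IC90, activation of SakA after 15 minutes of fludioxonil treatment required NikA."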